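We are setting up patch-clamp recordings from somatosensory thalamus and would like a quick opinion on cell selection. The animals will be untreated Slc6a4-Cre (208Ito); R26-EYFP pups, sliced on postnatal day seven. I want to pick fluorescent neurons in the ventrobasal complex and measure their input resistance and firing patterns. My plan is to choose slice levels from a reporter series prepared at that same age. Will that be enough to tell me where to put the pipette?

A reporter image records the cells that contain enough fluorescent protein to be seen when the tissue is taken. Your day-seven series and your day-seven slices sample the same stage, so the series shows the population you will be choosing from at the rig.

Earlier labeling matters when something is done to the cells at an earlier age. For example, this driver dimly labels layer 6 in newborns, and toxin-receptor ablation at birth depletes that layer even though it looks negative a week afterward. Your pups are untreated, and fluorescence serves only to guide the pipette, so you have no earlier lesion to account for.

Use the series to find the levels with plenty of labeled ventrobasal cell bodies, and cut acute slices in that plane. Locate a fluorescent soma with brief illumination, check its health under transmitted light, and make your recording. Note its position, and describe the sample as ventrobasal neurons that were EYFP-positive on day seven.

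Proceed with the single reporter series you have planned.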